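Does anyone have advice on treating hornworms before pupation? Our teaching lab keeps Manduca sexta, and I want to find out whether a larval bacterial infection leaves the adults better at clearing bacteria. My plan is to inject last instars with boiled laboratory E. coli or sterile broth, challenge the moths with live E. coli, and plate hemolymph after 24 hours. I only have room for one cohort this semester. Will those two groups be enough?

Killing the inoculum is a common way to keep infection from passing through metamorphosis, but it can also remove the effect you want to measure. In the mosquito Anopheles gambiae, injecting larvae with live E. coli leaves challenged adults with about 60–80% fewer bacteria, while heat-killed E. coli achieves next to nothing. That failure is known for one colony, dose and heating method, and it may or may not hold in hornworms. Still, a flat result from your two groups would leave your question unanswered.

Why would heating matter? It could be that dead cells are degraded and the trigger needs to persist into the adult, which would fit with undegradable microspheres lowering mosquito loads by about 60%. It could instead be that a single dose of nondividing cells is too feeble. You don't need to settle that to choose your groups.

Split your cohort three ways, among live culture, the same culture boiled, and broth, and compare adult loads within each sex. If boiled and live cells give similar reductions against broth, boiled cells are fine for future classes. This semester, build the experiment around the live group.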